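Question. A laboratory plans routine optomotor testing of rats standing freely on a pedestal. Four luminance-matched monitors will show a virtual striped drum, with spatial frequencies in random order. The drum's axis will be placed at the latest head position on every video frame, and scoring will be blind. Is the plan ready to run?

Model answer. The apparatus makes a visible adjustment whenever its subject moves. If a subject reacts to such adjustments, each reaction produces another, and even accurate equipment can sustain an oscillation.

Moving the drum expands the stripes on one side. Mice can become agitated by this, probably because it looks like something looming, and their jerks move the drum again. Rats may do likewise, in which case interrupted following could be mistaken for poor vision.

The plan therefore needs a live pilot first. Log head and drum positions, and look for abrupt movements that follow one shift and cause the next. If they occur, slow the recentering on purpose, averaging head position over about 0.7 seconds, a starting value borrowed from mice. Leave rotation and scored head angles unfiltered. Extend the window until the bouts stop, then use it for every group.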